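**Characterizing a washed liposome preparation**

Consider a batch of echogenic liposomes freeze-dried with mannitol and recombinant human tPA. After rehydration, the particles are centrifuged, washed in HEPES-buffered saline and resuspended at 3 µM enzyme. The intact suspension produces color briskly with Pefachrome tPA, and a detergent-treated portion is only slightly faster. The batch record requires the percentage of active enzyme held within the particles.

The telling detail is the substrate's small size. In rehydrated echogenic liposomes, peptides can reach tPA that proteins cannot. A brisk intact rate may therefore include enclosed enzyme, which a lysis comparison would wrongly assign to the surface. Pellet recovery errs in the opposite direction by including surface-bound enzyme.

To distinguish the two pools, challenge them with PAI-1. Prepare four portions of equal volume: untreated (A), inhibitor only (B), detergent only (C), and detergent followed by inhibitor (D). Use 0.5% Triton X-100 and a threefold molar excess of active PAI-1, each for five minutes, then dilute and measure initial rates.

The enclosed percentage is **100 × B/A**. Persistence in B is the intended result, provided it survives further PAI-1, collapses in D, and is nearly absent with free tPA. Quote 100 × D/C as background, usually a few percent. Such protection shows shielding without proving a luminal location.

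Not all laboratories find equally free substrate access. Check your batch by correcting C for Triton's effect on free tPA. Should corrected C clearly exceed A, use it in 100 × [1 − (A − B)/C].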